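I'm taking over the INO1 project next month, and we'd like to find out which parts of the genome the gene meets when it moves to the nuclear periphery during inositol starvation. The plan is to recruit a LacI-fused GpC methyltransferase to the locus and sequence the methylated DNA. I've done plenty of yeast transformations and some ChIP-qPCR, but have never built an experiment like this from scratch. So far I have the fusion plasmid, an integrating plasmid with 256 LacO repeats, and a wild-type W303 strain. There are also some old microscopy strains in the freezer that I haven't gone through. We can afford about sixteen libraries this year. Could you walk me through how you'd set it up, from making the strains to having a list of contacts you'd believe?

I'd build a fresh, matched pair of strains and compare them with and without inositol. Integrate the fusion into W303 first to make your no-array control, then add the array about 7 to 9 kb from INO1, avoiding neighboring genes and keeping a similar distance from the nearest pore attachment site (check Mlp1 ChIP peaks on both sides). An array within about 3 kb of one can methylate its flanks well yet miss most distant contacts, probably because tethered chromatin moves little. Leave INO1's upstream region alone, since it carries the sequences that send the gene to the periphery. Keep the freezer strains for imaging, as any LacI-GFP would compete with your enzyme and their arrays may sit too close.

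Grow the array plasmid in Stbl2 or similar cells at 30°C, because the repeats collapse easily. Check yeast integrants by junction PCR and Southern blot, and freeze three immediately. Confirm normal INO1 induction by RT-qPCR, and peripheral movement in a LacI-GFP derivative.

Grow cells to early log phase in defined medium with 100 µM inositol, wash, and split into media with and without it for about three hours. Buy inositol-free yeast nitrogen base, since the standard kind contains it. Then induce the enzyme, piloting 30, 60 and 120 minutes. Sonicate purified DNA to 200 to 400 bp, denature it, and precipitate about 1 µg with anti-5-methylcytosine antibody, including methylated and unmethylated spike-ins. Use qPCR to choose a time giving strong flanking enrichment with low background. For conventional libraries, ligate unmethylated adapters before denaturing.

Spend twelve libraries on two strains, two conditions and three biological replicates, at 10 to 20 million reads each. Each condition needs its own control because starvation changes accessibility. Save four for failures or a second insertion site, since the best spacing for INO1 is uncertain. One at 2 to 3 kb could help pick out its closest partners.

Count reads over nucleosome-depleted regions, where the enzyme works best, and compare array with control in DESeq2. I'd start with a 5% false discovery rate and twofold enrichment, treating the nearest 30 kb or so as local. Test the strain-by-condition interaction to find starvation-dependent contacts. I'd believe the list once several top hits hold up by two-color imaging and weaken by MeDIP-qPCR in a mutant that cannot target INO1 to the periphery.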